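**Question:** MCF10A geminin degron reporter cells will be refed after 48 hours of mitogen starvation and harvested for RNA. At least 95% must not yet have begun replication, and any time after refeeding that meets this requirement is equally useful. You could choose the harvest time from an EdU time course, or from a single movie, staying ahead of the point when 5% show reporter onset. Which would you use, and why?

**Model answer:** The movie applies a marker established in cycling cells to cells with a different history. Relationships can shift in such a move, as when an RNA probe's dimness in solution fails to predict its brightness in a gel. A shift is expected here too: released MCF10A cells begin detectable synthesis roughly an hour after onset, so the reporter calls entry early.

An early call does harm only if one needs the actual entry time, or cells that are already replicating. This task requires only that replication has not begun. Cells that have yet to reach onset meet that requirement, and a further wait before synthesis merely widens the margin.

I would use the movie, which takes less work. I would harvest comfortably before 5% of cells reach onset, with no offset or EdU calibration.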